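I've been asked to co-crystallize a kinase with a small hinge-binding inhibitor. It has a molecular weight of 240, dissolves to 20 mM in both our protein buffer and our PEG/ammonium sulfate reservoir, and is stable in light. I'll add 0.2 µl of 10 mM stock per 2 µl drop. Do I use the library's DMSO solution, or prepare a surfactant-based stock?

This involves watering down an organic stock, which can strand a compound above its solubility. With a hydrophobic inhibitor, the resulting precipitate can stop crystal growth, and that is when Cremophor EL with ethanol and PEG 400 is worth trying.

But that failure requires a compound that relies on the organic solvent to stay dissolved. Mine starts at about 0.9 mM, roughly a twentieth of what either aqueous solution holds unaided. Even when equilibration approximately doubles it, there will be ample room.

So I'll take the library's DMSO solution, add 0.2 µl to each drop, and seal the trays in the ordinary way.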